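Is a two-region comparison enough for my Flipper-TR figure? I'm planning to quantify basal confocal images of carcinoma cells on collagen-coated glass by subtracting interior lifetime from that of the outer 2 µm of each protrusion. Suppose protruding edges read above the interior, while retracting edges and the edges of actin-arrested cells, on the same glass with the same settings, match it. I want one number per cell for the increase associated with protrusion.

Yes, use your two regions.

That subtraction misleads when the cell outline has a high-lifetime rim regardless of its movement. In basal confocal images on glass, such a rim occupies the outer 1–2 µm and persists at retracting edges and after actin arrest, so it gets wrongly credited to protrusion.

In the case you describe, both retracting and arrested edges match the interior, with substrate and settings unchanged. Merely lying at the boundary therefore adds nothing to a pixel's lifetime, and the increase belongs to the protruding edges. Trimming those pixels would throw away the signal you want.

For each region, multiply every pixel's mean arrival time τ by its photon count n, add the products, and divide by the total count: Σ(nτ)/Σn. This gives dim pixels appropriately less influence. Subtract the interior value from the protruding-edge value within each cell. Keep the full outer 2 µm in the mask, and plot those differences as the lifetime increase associated with protrusion.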